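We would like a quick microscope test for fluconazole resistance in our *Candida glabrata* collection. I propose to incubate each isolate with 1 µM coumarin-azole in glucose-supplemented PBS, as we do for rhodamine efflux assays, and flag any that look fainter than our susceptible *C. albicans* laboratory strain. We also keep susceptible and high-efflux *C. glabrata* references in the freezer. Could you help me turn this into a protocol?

Reusing rhodamine conditions is the customary shortcut, but it would leave your benchmark blank. Susceptible *C. albicans* does not label clearly with 1 µM coumarin-azole in PBS, even with glucose. It does after two hours in the rich medium YPAD.

YPAD also allows labeling of *C. glabrata*, but susceptible and resistant isolates give similar signals, sometimes as faint as high-efflux *C. albicans*. Your proposed benchmark would therefore flag susceptible isolates even after you changed the medium.

To see whether imaging can reveal efflux in your strains, take the two *C. glabrata* references in active growth and load each in PBS, PBS with 2% glucose, and YPAD. Use 1 µM for two hours, wash in PBS, and photograph with one exposure setting, including unstained cells. Buffer may or may not work in this species. Continue only with a medium that labels the susceptible reference and separates the pair, and include that reference every time.

Brightness is not a measure of resistance in any case, so classify the collection by fluconazole minimum inhibitory concentrations.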